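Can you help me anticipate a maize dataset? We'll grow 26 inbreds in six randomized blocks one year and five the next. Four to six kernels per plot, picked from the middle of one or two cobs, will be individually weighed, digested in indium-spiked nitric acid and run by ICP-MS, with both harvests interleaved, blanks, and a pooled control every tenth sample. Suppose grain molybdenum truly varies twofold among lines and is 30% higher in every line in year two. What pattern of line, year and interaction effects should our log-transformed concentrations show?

A uniform 30% increase multiplies every line's concentration by 1.3. Taking logarithms turns that multiplication into the same added amount for every line. For example, lines at 0.30 and 0.60 mg/kg would rise to 0.39 and 0.78 mg/kg. Their absolute gains differ, but their ratio remains two.

The measurements could distort this pattern if instrument drift imitated a year effect. That would require sensitivity to differ systematically between harvests by an appreciable fraction of 30%. Interleaving exposes both harvests to the same drift, indium corrects much of it, and the pooled control reveals what remains, so a bias of that size is unlikely.

An additive molybdenum background could also matter, because it would inflate low concentrations proportionally more, compressing line differences and creating a slight interaction on the log scale. However, a kernel of roughly 0.25 g at a few tenths of a milligram per kilogram contains roughly 50 to 150 ng of molybdenum. That is comfortably measurable at ordinary dilutions, and the blanks would expose reagent contamination large enough to compete with it.

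The data should therefore show a clear line effect, a positive year effect and no line-by-year interaction beyond sampling noise. In natural logs, the highest and lowest lines should differ by about 0.69, and year two should lie about 0.26 above year one. In base ten, those differences are 0.30 and 0.11. Lines plotted across years should run approximately parallel, with occasional rank changes among close neighbours caused by noise. A model using plot means, with blocks nested within year, should recover this pattern, and having five blocks in year two will only make that year's estimates slightly less precise.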